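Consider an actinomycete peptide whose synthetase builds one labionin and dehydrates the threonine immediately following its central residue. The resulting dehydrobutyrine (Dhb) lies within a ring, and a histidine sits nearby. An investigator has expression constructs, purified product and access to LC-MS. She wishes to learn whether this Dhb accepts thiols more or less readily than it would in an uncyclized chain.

Steric arguments predict protection, yet they can get the order backward. Linear Dhb is a poor Michael acceptor, and forming a labionin beside it can raise its reactivity by an order of magnitude or more. Distortion toward tetrahedral geometry is the tentative explanation.

A sound comparison begins with matched materials. Replace the histidine with alanine, since enzymatic histidine addition can consume Dhb without altering the mass. For the linear partner, also change the ring-forming serines and cysteine to alanine, and verify threonine dehydration. Authenticate the cyclic partner by its failure to react with iodoacetamide, its sparse ring fragmentation, and detection of labionin after hydrolysis and derivatization.

Expose each peptide (10 µM) to β-mercaptoethanol (10 mM) in Tris (20 mM, pH 8.0) at 37 °C. Harsher treatment may blur the difference. After one and five hours, express the +78.01 Da signal as a fraction of the labeled and unlabeled total.

Extensive labeling of the cyclic form alongside an untouched linear form is consistent with activation and does not itself imply residual dehydroalanine. How widely this behavior holds is unknown, so other positions and ring types require their own measurements.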